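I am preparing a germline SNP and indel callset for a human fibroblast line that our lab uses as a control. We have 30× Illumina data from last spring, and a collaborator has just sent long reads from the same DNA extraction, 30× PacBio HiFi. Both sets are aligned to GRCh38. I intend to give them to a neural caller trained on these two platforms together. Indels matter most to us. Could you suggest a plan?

The usual approach is to give the caller every read, and its flaw is that a network does not reliably ignore bad evidence. When shallow, noisy long reads, such as 10× R9.4.1 Nanopore, join adequate Illumina data, their conflicting indel alleles in repeats can double or triple the error.

Your long reads, however, are HiFi at 30×. They are accurate and deep, so that source of harm is absent. Adding Illumina to such reads tends to improve indels, and you should go ahead as intended.

1. Confirm that both alignments use the same reference file and that the model matches your platforms.
2. Run the caller on both read sets together.
3. Apply your normal filters, and report SNPs and indels separately.

Experience with joint calling varies between labs, so check it during routine validation. On a truth sample excluded from training and matched to your depths, confirm that joint indel F1 exceeds that of the better single platform. Nothing you describe calls for holding either dataset back.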